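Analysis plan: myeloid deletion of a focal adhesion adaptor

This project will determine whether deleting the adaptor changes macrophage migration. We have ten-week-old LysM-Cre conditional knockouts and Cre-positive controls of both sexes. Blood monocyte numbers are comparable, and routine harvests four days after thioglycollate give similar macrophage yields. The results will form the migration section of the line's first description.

The primary endpoint will be stimulated exit, because matching yields could conceal reduced entry balanced by reduced departure. Such balancing remains a hypothesis.

Four days after 1 mL of 4% thioglycollate, mice will be randomized within genotype and sex to intraperitoneal PBS or lipopolysaccharide (LPS, 1.25 µg in 250 µL). The batch must clearly deplete control lavages in a pilot. Live F4/80-positive macrophages, excluding eosinophils, will be enumerated four hours later.

We will fit log count to sex, genotype, treatment, and genotype × treatment. The exponentiated interaction, Q, compares knockout with control retention. Assuming a natural-log standard deviation of 0.3, ten mice per arm give about 80% power for Q = 1.7.

Transwells will proceed unconditionally, using LPS-naive cells for 18 hours. Basal and MCP-1-driven crossing will be separate outcomes.

We will declare impairment if Q's interval lies above 1 and crossing is reduced. We will declare normal migration only if both assays' ratio intervals fall within our chosen margins of 0.67 to 1.5. Imprecise or discordant findings will be labeled accordingly.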